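Clear spots on a bacterial lawn mark where a phage has won. Bacteria with a weakened CRISPR defence can develop as many as defenceless ones, yet still reject much of an incoming dose of plasmid. Repeated infection probably swamps their partial protection, in a test that displays the intact defence splendidly.

Any test built around a star performer invites this error. Whatever falls short of its demands is recorded as zero, however much ability remains.

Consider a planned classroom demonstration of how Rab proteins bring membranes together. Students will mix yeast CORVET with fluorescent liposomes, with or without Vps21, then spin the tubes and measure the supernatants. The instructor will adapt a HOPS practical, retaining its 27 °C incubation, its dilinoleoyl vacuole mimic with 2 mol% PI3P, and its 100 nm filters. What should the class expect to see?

The performer has changed while the test has not. HOPS, which tolerates many lipid mixtures, resembles the intact defence, and the low-PI3P liposomes resemble the demanding phage challenge. Only the pattern is shared, but it warns of a false blank. Expect little tethering in either tube, and students who conclude that Vps21 does nothing.

The microbiologist must switch assays, whereas the instructor need only change the membranes. It is a particular property of CORVET that efficient tethering takes about 10 mol% PI3P, five times this recipe's allowance. Buy enough for that, and reduce PC to 37.6 mol%. Resist offsetting the expense with a plain dilinoleoyl PC/PE mixture, in which even the higher amount fails. Keep all the other vacuole-mimic lipids, and rehearse once with 100 nM CORVET and 0.17 mM lipid, checking that Vps21 clearly lowers the supernatant fluorescence.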